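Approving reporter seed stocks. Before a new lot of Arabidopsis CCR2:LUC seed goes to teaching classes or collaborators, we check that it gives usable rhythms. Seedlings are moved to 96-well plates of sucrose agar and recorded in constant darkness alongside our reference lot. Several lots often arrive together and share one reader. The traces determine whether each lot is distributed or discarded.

1. Book the reader, then stagger sowing so that no loaded plate queues. Extra light/dark cycles in the wells can make good seed look poor. Three may leave about a quarter of seedlings unfittable and delay phase by several hours.
2. Entrain on growth plates for about six days. Load test and reference lots together late in the light period and record from that dusk, which keeps their stays short and equal.
3. Apply FFT nonlinear least squares to one window covering at least three cycles, so that lots are comparable. Record second-peak phase and the standard deviation of period.
4. Report the percentage of failed fits and calculate (sum of fitted relative amplitude errors + number of failures) / total seedlings. Higher scores mean weaker rhythms. Omitting failures would conceal the worst seedlings.
5. Before rejecting a lot, check its scores and damping against days in the wells, because handling may be responsible.
6. For other reporters, media or vessels, first compare age-matched controls held for zero to three cycles. The supporting evidence comes from one laboratory and mainly one reporter.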